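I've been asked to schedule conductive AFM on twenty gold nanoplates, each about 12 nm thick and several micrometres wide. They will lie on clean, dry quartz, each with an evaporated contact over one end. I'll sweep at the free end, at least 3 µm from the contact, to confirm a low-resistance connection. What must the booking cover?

A probe only 12 nm above a surface gives me pause, because closely spaced electrodes can pass current that owes nothing to the specimen. On conductive supports, unexplained leakage can imitate particle conduction up to around 20 nm. The reach varies between labs, so there I'd check it against insulating and conducting particles.

But that artefact needs an electrode just beneath the tip, and quartz is an insulator. My second electrode is micrometres away, so the plate's thickness isn't the gap, and a height cutoff has no meaning here. I'll book the ordinary session, with time to locate the twenty plates and sweep each one.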